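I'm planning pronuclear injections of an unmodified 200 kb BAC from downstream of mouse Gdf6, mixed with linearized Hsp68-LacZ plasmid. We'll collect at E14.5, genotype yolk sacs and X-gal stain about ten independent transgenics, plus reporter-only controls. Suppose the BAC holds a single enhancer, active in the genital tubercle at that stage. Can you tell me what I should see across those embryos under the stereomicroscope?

DNA molecules injected together into a pronucleus usually join and integrate as a mixed array at one site. The Hsp68 minimal promoter does little alone but responds to enhancers in that array. You might worry that the BAC and reporter start out unlinked, but co-integration supplies the linkage, and enhancers routinely act over these distances. An occasional embryo will lack the relevant piece of BAC, which is unlikely to hide a pattern across ten independent transgenics.

You should therefore see blue staining in the same part of the genital tubercle in several embryos, probably most of those whose yolk sacs are positive for both BAC and LacZ. Intensity will vary with copy number and insertion site, mosaic founders will look patchy, and a few may be blank. Some will also stain elsewhere through position effects, at sites that differ between embryos. Reporter-only controls should be blank or show similarly scattered staining, with no consistent tubercle signal. The recurring, BAC-dependent tubercle domain is your enhancer's activity.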